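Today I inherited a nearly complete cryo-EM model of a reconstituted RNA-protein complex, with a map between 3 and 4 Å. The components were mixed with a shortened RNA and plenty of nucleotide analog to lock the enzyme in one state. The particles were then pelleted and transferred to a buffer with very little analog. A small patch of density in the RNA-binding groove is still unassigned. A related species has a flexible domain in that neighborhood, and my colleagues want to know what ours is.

I need the whole preparation record. With only the last buffer and the related structure, I would drift toward the domain and overlook the analog, which these particles met at high concentration and may have kept.

First I will write down every reagent at the highest level it ever reached. The amount in the frozen sample is roughly C = C_buffer + f × C_assembly, with f being the share of the final volume that came from the assembly mix. After a nominal 500-fold drop, even 1% carryover would give six times the stated concentration. Nor can I dismiss the analog using C/(C + Kd), since I know neither the affinity nor whether binding equilibrated.

Next I will mark where the shortened RNA ends. Any groove beyond that point offers unused stacking surfaces and positive charges that could suit a nucleotide.

Then I will measure the patch against a well-resolved nucleotide. I am distinguishing about 0.5 kDa from about 8 kDa for a 70-residue domain, which ought to show helices or strands. If the patch is that large, or runs into a chain, I start with protein or RNA.

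If it stands alone and has a nucleotide's size, the analog goes in first, even with the enzyme's own pocket full. I want to see a flat base stacking and phosphates meeting basic side chains or magnesium. Other additives and ions come next, each refined in one half-map and checked in the other.

I will also align the flexible domain itself between the species, since extensions can diverge while cores stay alike. In related maps filtered to one resolution, I expect the patch only where analog was supplied and the groove was vacant. Nobody knows how often this happens, so I will propose leaving out or swapping the analog as the direct check.

If the fit survives, I will write "consistent with the analog, probably introduced during reconstitution," give the assembly concentration, and claim no mechanism. Otherwise the patch stays unbuilt.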